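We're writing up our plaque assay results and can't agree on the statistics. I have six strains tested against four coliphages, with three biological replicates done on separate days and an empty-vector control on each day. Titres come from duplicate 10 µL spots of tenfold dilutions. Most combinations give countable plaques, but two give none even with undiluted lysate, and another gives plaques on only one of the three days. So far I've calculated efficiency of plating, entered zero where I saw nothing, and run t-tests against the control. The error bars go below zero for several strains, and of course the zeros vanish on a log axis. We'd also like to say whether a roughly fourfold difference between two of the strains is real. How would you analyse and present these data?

Analyse log10 EOP, calculated against each day's control, which fixes the error bars. Plot all three replicates with their geometric mean.

Replace the zeros with "below detection". One plaque across two undiluted 10 µL spots is 50 PFU/mL, so divide that by the day's control titre and plot open symbols at that limit. Report those three combinations descriptively, including "plaques on one of three days", without means or tests.

For countable combinations, fit log10 titre against strain and day for each phage, with Dunnett's comparisons to the control. Use the same model to compare your two strains, reporting the fold difference and 95% confidence interval (Tukey-adjusted if you chose the pair afterwards).

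Fourfold is only 0.6 logs, so three replicates may not settle it. If it matters, run a fresh set of five or six days using whole-plate counts.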